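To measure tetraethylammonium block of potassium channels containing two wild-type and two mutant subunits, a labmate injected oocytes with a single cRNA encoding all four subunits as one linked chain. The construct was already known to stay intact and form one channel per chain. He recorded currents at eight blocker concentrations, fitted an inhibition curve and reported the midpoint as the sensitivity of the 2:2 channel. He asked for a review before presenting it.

The assignment to a 2:2 channel is justified. Injected proportions can mislead when separately expressed subunits compete for places, as when human BK β2 masks an equal dose of mouse β3a. Such mixtures need a ratio series and one shared factor for unequal incorporation. Here, each channel comes from one intact chain, so its composition is fixed by the construct. He should keep his ordinary fit, I/I0 = 1/[1 + (c/IC50)^h], where c is blocker concentration and h is the slope factor, and report IC50 with its uncertainty.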